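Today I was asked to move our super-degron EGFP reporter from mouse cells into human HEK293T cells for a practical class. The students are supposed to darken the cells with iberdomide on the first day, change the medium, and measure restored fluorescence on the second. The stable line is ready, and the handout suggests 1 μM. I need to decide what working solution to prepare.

Dosing heavily and rinsing twice is tempting, but it could spoil day two. Even mouse cells given 0.1–1 μM brighten at 3 h after washout and fade by 6 h. For them, 10 nM works nearly as quickly and permits a lasting return to around 70%. Human cells can be 10–100 times more sensitive, so I cannot assume that dose transfers. I will try 0.1, 1 and 10 nM for 6 h, then keep the lowest effective dose whose vehicle-normalized recovery at 3 h holds at 6 and 24 h.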